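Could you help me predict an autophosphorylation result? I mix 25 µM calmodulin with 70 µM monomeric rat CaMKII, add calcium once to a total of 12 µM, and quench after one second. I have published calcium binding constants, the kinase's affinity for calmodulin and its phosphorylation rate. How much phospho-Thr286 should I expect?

Simulate calcium loading over time. Calculating fully loaded calmodulin at equilibrium can overpredict phosphorylation here by 100-fold or more, probably because scarce calcium rarely fills both lobes together. That swamps the severalfold underestimate from letting only full calmodulin bind.

Write mass-action equations for zero, one or two ions per lobe, both free and kinase-bound, conserving total calcium. Let bound subunits pair and phosphorylate at about 1 per second when full, and 10 to 20 times slower with one loaded lobe. Integrate to one second. These error sizes come from models, so check against a measured time course.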